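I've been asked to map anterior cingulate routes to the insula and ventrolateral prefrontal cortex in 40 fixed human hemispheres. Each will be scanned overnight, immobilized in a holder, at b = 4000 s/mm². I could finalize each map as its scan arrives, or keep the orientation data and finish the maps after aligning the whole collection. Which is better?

Movement during long scans needn't concern me with the tissue clamped. What fixation leaves unchanged is that I'm following a minor structure through a major one. When the larger signal decides the path, the smaller can vanish however clean the data are.

In living people, anterior–posterior frontal bundles often hide these lateral routes. My specimens contain the same bundles, so I suspect I'd record intact connections as missing, although fixation and different diffusion weighting may change the effect.

I'll take the second option, since the correction needs a group. If plain tracking gives few lateral streamlines and mostly front-to-back orientations, I'll divide each directional amplitude in the crossing white matter by its standard deviation across aligned specimens, then retrack with unchanged settings. This is unproven in fixed tissue and with multi-tissue deconvolution. I'll look for selective gains along tracer-supported routes, check that both halves of the collection agree, and report both sets of maps.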